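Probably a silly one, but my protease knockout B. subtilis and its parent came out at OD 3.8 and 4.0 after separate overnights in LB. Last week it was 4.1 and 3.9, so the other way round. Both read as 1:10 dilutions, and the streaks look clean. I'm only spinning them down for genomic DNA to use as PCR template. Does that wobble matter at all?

No, it doesn't matter at all. A 5% difference is ordinary variation from diluting and growing separate overnights, and it has no bearing on PCR template. Spin down about 1 mL of each and carry on with your usual prep, including the lysozyme step.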